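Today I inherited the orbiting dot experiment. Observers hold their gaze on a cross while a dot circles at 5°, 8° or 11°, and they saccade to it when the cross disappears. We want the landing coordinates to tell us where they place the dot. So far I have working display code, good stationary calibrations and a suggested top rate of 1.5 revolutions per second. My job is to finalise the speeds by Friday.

That rate is within the roughly 2 rev/s that attention can manage, but my measurement needs the eyes to arrive accurately too. The outer dot would be doing 2π × 11 × 1.5, or about 104°/s. With gain (amplitude over radius) near 0.39 + 0.56 exp(−0.010v) at speed v, saccades would get only about 60% of the way there. A couple of seconds of preview won't rescue them, and I couldn't call those landings perceived positions.

How much shortfall can I live with? I'll accept 15%, which puts the ceiling near 20°/s. Dividing that by each circumference gives 0.64, 0.40 and 0.29 rev/s, from smallest to largest. If we need one shared rate, it has to be 0.29.

I trust the undershoot more than the claim that linear speed alone determines it. I'll therefore try still dots and speeds straddling each ceiling, remove the dot at saccade onset, and switch off the acceptance window so that short responses survive. Then I'll refit, allowing for observer differences, and see whether radius still matters before committing.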